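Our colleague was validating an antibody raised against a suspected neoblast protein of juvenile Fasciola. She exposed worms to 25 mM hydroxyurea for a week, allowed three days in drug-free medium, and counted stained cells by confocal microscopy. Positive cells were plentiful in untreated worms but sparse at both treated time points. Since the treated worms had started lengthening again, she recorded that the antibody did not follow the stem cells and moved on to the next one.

The rejection is premature. Lengthening does not show that neoblasts have returned, and after this exposure proliferation is likely to remain low three days later. A good antibody could therefore give exactly these images. She should repeat the staining with a final 24-hour EdU pulse, compare against untreated worms of matching age, and check co-localisation with nanos. Sparse staining alongside sparse EdU supports the antibody. Recovery has been little explored, so she should require stained cells to reappear only under conditions where she sees EdU labelling reappear.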